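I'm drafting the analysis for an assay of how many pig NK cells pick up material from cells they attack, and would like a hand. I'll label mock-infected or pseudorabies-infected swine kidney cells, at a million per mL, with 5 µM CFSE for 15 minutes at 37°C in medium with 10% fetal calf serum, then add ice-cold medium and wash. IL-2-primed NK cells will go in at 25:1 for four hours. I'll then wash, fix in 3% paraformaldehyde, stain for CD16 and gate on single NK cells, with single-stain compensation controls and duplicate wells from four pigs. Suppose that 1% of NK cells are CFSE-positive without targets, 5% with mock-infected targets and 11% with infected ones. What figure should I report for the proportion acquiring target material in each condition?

The dye enters targets as a membrane-permeant diacetate, loses its acetates to esterases and couples to proteins. Serum consumes some outside the cells, and washing removes most of the remainder. Lysis could release uncoupled dye, especially from infected targets, but by then it is charged, poorly permeant and largely hydrolysed to an unreactive form. It would also be greatly diluted in the medium. Direct labelling is therefore unlikely to account for the signal, and would tend to shift all NK cells slightly instead of marking a minority.

Intact targets stuck to NK cells could also carry fluorescence into the count. However, singlet gating removes most such pairs, and there are only four targets per hundred NK cells. Fragments from each target can readily reach several NK cells. Some may remain on the surface, which still counts as acquisition, although it does not demonstrate internalisation.

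Subtracting the 1% background gives about 4% of NK cells acquiring detectable material from mock-infected targets and 10% from infected targets, a difference of six percentage points, or about 2.5-fold. The subtraction should be made for each pig, with the raw values reported alongside, and the figures described as applying to four hours at 25:1.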